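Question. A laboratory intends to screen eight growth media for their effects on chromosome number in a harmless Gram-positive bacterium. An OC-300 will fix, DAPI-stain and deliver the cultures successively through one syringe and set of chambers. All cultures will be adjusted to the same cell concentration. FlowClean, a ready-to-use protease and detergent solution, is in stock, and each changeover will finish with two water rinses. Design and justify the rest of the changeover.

Model answer. Unequal amounts of dye per cell would ordinarily be the first concern, but matching the cell concentrations deals with that.

The difficulty lies in reusing a reaction vessel. It must be cleared of one specimen by a treatment that could also injure the next. Because rinsing is seldom complete, a wash has to be judged both by what it removes and by what its traces do afterwards.

In this screen, too little cleaning mixes cells from different media, while too much may alter the DAPI signal from which chromosome number is inferred. Neat and 10% FlowClean can each distort fingerprints after two rinses, probably because residual liquid acts on cells during incubation. A displaced peak could then be mistaken for a real difference in DNA content.

The changeover should use 1% FlowClean, prepared as one volume in 99 volumes of ultrapure water. This strength is an empirical starting point, supported by the further fact that neat cleaner offers little improvement on water in removing cells. After each measurement, the solution should travel through every sample-contacting part, including the line to the cytometer, ahead of the two rinses.

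Two checks are needed. A pre-fixed reference should give the same DAPI versus forward-scatter pattern as it does with manual preparation or water-only washing. About ten culture and blank pairs should then be run, with carryover calculated as 100 times the blank concentration divided by the preceding sample concentration. Roughly 1–4% is expected, so an acceptance limit of 0.1% would be unrealistic.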